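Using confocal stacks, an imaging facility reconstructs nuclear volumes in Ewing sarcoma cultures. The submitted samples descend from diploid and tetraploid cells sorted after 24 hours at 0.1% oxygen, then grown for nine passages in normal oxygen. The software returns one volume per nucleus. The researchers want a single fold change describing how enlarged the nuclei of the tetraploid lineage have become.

Put never-hypoxic, passage-matched diploids in the denominator. The reason follows from how each volume arises.

Let B(p) be their median nuclear volume at passage p. Write the exposed tetraploid median as T(p) = B(p) × t(p), and the exposed diploid median as D(p) = B(p) × d(p), where t and d are enlargement factors. Comparing the siblings gives

T(p) / D(p) = t(p) / d(p).

This equals the desired factor t only when d is one. Sorting selects current DNA content, so d may start near one, but nothing holds it there. After severe hypoxia, the diploids' descendants can enlarge over later passages while unexposed diploids remain unchanged. If t is about two and d approaches two, the ratio approaches one. Projected areas suffer the same cancellation, with both factors near 2^(2/3), or 1.6, at constant shape. Dividing by B recovers t and d separately.

The procedure follows from these terms.

1. To obtain B and separate exposure from ploidy, sort both ploidies from exposed and unexposed cultures. Use a cell cycle reporter to distinguish tetraploid G1 from diploid G2/M. Unexposed parental cells can substitute for B if necessary.
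2. Because the factors depend on p, image all four fractions and the parent after sorting, every few passages, and at passage nine.
3. Transform each volume to log2(volume / B(p)). Bin all groups alike over the full pooled range, and report median ratios and proportions beyond the reference's 95th percentile.
4. Verify that B is steady. Either rising d or falling t can produce convergence, so consult the early stacks to distinguish them.
5. Contaminating tetraploids could also raise d, so check starting purity, repeat the sort independently, and confirm ploidy by DNA cytometry.

The algebra is general, but evidence that d rises comes from nuclear areas in one line. Plot d against passage to check it in these cultures.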